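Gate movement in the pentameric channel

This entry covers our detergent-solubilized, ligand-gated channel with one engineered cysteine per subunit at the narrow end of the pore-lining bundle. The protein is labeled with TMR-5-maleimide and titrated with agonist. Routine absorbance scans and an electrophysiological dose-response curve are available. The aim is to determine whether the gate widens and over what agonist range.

1. Label two batches, at 0.05 and 0.5 dye per subunit, and remove free dye. Labeled pentamers then carry mostly one dye or mostly several, respectively.

2. Log A520/A554 as a state marker only. A closed gate can hold these short-linked dyes in orientations that hinder stacking, so widening may strengthen the dimer band. This reversal has limited support, so establish the direction with known states.

3. Measure both batches' anisotropy at every agonist concentration, using r = (IVV − G·IVH)/(IVV + 2G·IVH) and G = IHV/IHH. This is the essential step, because extra depolarization with heavy labeling reports proximity through homo-FRET.

4. Confirm that the sparse batch barely changes. Drift would suggest that agonist alters the dye's own surroundings or mobility.

5. Verify that mean lifetimes agree across batches and concentrations, because quenching by dark dimers can inflate r.

6. Once those controls pass, interpret rising r in the heavy batch as widening. Do not quote distances, since dimers and mixed occupancy complicate the conversion.

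7. Fit separate sigmoids and compare them with electrophysiology. Favor the anisotropy midpoint, because stacking can change over a different range.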